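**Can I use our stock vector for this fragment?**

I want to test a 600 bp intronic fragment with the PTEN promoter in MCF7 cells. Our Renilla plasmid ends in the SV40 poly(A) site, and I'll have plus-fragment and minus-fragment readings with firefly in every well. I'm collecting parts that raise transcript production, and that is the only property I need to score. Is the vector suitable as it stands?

**Accepted answer:** Yes. The ending would be a concern if you wanted to declare the fragment inactive at PTEN. With this promoter in MCF7, enhancers can increase output from a weak proximal poly(A) site without increasing it from SV40. That broader verdict requires both endings, plus endogenous isoform measurements at rest and after activation.

You're scoring only transcript production, though. SV40 suits that purpose because a strong site minimizes processing differences between constructs. A weak site would make a gain harder to attribute to production.

Transfect your two plasmids at equal molarity. For a 24-well plate, use 400 ng per well of a 5,000 bp reporter, adjusted for length, and 100 ng of firefly plasmid. Read at 24 hours, subtract background and calculate Renilla/firefly. Divide the plus-fragment value by the minus-fragment value, and repeat on separate days to estimate the scatter.

Describe a flat result as no detectable increase in production in this assay. Keep the stock vector, and add the fragment to your collection if its fold change is reproducibly above one.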